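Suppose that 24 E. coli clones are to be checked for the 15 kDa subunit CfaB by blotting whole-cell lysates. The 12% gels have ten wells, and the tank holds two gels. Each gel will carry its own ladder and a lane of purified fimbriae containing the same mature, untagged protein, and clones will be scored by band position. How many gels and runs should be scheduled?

Variation between gels is the familiar concern, but each one carries its own references. Before dividing 24 by eight free wells, however, notice that the calibrator is purified and the specimens are not. Anything in a specimen that alters the measurement creates an offset that the calibrator does not share. Because that error is systematic, repetition merely reproduces it.

Here the offset comes from cell lysate, which can slow CfaB so that it lies above the pure subunit. A three-gel schedule could yield 24 apparent mismatches, with no lane to show that the protein was correct.

The schedule must therefore allow, from the first gel, for a reference made of purified protein in lysate. Grow a CfaB-negative parent with the clones, match its cell equivalents, and add fimbriae to a portion of its lysate before the sample buffer. Reserve four wells per gel for the ladder, pure standard, spiked parent and unspiked parent. Six wells remain, so book four gels in two runs. Use the repeated pure and spiked lanes to measure the shift and set a tolerance, and score as positive each clone whose band matches the spiked standard and is missing from the parent.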